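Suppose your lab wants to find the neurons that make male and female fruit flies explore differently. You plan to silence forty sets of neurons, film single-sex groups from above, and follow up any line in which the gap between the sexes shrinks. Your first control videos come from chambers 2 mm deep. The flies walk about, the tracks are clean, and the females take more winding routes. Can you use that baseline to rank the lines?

Each track comes from an animal responding to its chamber. A low roof can permit walking yet alter it, and females, probably because they are larger, shift roughly half again as much as males. Your screen could end up ranking responses to confinement. Record the baseline again with 3 mm inside for both sexes. Accept the extra identity swaps: with one sex, line and treatment per chamber, one average per video largely survives them. Check this by correcting a few videos. Score centre and edge separately, since pooling hides effects. Even 3 mm is not proven harmless, so pilot a second height if in doubt.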